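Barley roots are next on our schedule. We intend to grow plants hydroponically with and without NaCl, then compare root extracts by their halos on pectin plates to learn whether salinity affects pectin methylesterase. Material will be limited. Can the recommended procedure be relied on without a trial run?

Both extracts will meet identical salt on the plate. In Arabidopsis, such extracts look alike although soluble pectin changes.

1. Assay one control extract with and without 100 mM added NaCl in the gel, since salt stimulates plant methylesterase in vitro.
2. Blot equal sugar from both groups' water-soluble wall pectin with 2F4 antibody and calcium, because matching halos cannot exclude altered de-esterification signals.

You can rely on step 1 to test assay salt sensitivity, and on reading your original comparison as extractable activity only. Barley's responses aren't established, so pilot both steps before committing the harvest.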